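Dropout reactions are meant to show whether a carrier protein hands the small protein ubiquitin to an enzyme. With truncated HUWE1 as the enzyme, omitting the carrier stops product formation. However, a carrier incapable of holding ubiquitin can restore it, by an unknown route.

Feeding trials are meant to show whether a digestive enzyme rescues beetle larvae that lack it. Unrelated protein partly rescues them too, probably by nourishing them. In both tests, withholding the entire substance confuses its being there with its doing a particular job.

Users of our screening service may face this question.

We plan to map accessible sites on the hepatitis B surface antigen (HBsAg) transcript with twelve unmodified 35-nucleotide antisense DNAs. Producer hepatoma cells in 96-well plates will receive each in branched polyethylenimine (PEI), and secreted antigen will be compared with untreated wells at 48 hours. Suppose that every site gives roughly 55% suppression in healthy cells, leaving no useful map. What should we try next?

All twelve treatments supply something that the reference lacks, whatever their sequence. Like the disabled carrier or the unrelated protein, a complex that binds no transcript may still act. Inaccessible sites would then be scored as open.

Short DNA in branched PEI can suppress secreted HBsAg by 50–60% without targeting, toxicity or loss of e antigen. Testing the ingredients separately, or PEI with plasmid, won't expose this, and lowering the dose may not remove it.

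Run a non-targeting 35-mer of the same strandedness and backbone, at the same dose and PEI ratio. If it suppresses equally, move to a carrier whose control stays near untreated values, confirming uptake with fluorescent DNA. Then rebuild the map from antigen and transcript levels relative to that control.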